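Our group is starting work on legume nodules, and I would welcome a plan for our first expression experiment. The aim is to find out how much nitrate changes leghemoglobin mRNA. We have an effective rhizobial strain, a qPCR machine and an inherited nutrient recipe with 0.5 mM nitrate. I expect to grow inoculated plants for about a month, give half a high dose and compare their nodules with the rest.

Your most important step is to take the nitrate out of that recipe. A concentration that leaves nodulation intact can still suppress leghemoglobin mRNA, so part of the response could be over before treatment begins.

Use nitrogen-free solution from the day you inoculate, and let the symbiosis feed the plants. Two days before harvest, leave one group at zero, give a second 0.5 mM KNO₃, give a third 5 or 10 mM, and give a fourth KCl matching the high dose. Sample them at the same age, measure each leghemoglobin gene with specific primers, and normalize to two stable references.

Express all results relative to the zero group. One minus the ratio of low-dose to zero-dose expression tells you what fraction the inherited concentration removes in two days.

In Lotus japonicus, expect a low-nitrate baseline to shrink fold repression by roughly a factor of two. Other species may differ, which your second group will reveal. If you later need background nitrate to sustain non-fixing plants, describe that comparison as low versus high nitrate.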